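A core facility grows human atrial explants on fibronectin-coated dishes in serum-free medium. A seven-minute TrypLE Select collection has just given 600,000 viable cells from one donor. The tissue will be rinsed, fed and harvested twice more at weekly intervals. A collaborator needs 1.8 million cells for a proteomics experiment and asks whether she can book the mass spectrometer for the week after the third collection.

**1. Can she book on the strength of three times 600,000?**

No. With plain refeeding, she should count only on the first harvest. Even brief TrypLE exposure can leave a dish poorly adhesive, probably by stripping its fibronectin. Defined medium may supply no replacement attachment proteins, so later yields can collapse while the tissue is still releasing cells.

**2. What should the facility change?**

After every collection, including this one, it should gently rinse out the enzyme and cover the dish and explants with 10 µg/mL fibronectin in saline for 30 minutes. About 5 mL per 100 mm dish at 37°C is a reasonable start. Complete serum-free medium then replaces the solution. Rinsing alone does not repair the surface.

**3. What would justify a firm date?**

She needs measured repeat yields, because the evidence is thin and the problem may depend on the setup. The facility should split tissue from several donors by mass between plain refeeding, recoating and medium containing 10 µg/mL fibronectin. Viable cells per milligram and second-to-first harvest ratios then provide a basis for booking.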